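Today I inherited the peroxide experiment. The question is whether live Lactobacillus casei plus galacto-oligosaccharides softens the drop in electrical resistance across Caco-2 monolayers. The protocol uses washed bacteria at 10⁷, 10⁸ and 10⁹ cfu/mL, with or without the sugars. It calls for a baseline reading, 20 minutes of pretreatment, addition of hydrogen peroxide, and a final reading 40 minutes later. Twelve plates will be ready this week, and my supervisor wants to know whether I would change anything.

Are those inocula too heavy? I remember that they can be when lactobacilli and oligosaccharides sit on a monolayer overnight. A sparse culture has time to become dense, and the sugars' growth advantage is lost if the culture starts out crowded. That may be part of why synergy can be strongest around 10⁵ cfu/mL and absent beyond 10⁷.

My whole exposure lasts one hour, though. That allows about one doubling at most, and probably less for freshly washed cells. An inoculum of 10⁵ would still be roughly 10⁵ at the last reading. The overnight starting point has no bearing here, and this protocol already compares its own range of doses under the stress I care about.

So I'll tell my supervisor that it can go ahead unchanged. I'll plate the suspensions to verify the counts, express resistance as a fraction of each well's baseline, and compare the mixture with bacteria only, sugars only and peroxide only. Any conclusion will be about acute protection during that hour.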